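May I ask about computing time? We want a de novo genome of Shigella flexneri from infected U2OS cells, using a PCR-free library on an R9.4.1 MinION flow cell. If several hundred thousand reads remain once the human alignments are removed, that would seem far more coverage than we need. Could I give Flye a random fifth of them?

Choose them by methylation instead. That count isn't bacterial coverage, and a random fifth is the same mixture. Assembled unselected, these leftovers produce bogus plasmids from human repeats and a chromosome enmeshed with the largest plasmid.

Call 6-methyladenine during basecalling and carry the tags through human subtraction. Then require at least one methylated Dam recognition site per read, which signals bacterial origin without any bacterial reference. You'll get the authentic plasmids plus the chromosome, possibly in a few segments. Even if only about a tenth of the reads qualify, give Flye those.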